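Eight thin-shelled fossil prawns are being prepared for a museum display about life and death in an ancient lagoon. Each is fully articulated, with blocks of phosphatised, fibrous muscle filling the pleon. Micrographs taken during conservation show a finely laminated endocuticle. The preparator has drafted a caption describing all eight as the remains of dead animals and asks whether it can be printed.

**When would such a caption be unsafe?**

It would be unsafe if it rested on laminated cuticle alone. Thin-shelled prawns can leave that layering intact in their moults, so it cannot establish that an animal died.

**Does that difficulty affect these eight?**

It does not, because every pleon contains muscle. A prawn takes its muscle with it when it sheds, so these cannot be discarded shells.

**What should the preparator do?**

She should print the caption as drafted and record them as carcasses, citing the muscle. No further testing is needed.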